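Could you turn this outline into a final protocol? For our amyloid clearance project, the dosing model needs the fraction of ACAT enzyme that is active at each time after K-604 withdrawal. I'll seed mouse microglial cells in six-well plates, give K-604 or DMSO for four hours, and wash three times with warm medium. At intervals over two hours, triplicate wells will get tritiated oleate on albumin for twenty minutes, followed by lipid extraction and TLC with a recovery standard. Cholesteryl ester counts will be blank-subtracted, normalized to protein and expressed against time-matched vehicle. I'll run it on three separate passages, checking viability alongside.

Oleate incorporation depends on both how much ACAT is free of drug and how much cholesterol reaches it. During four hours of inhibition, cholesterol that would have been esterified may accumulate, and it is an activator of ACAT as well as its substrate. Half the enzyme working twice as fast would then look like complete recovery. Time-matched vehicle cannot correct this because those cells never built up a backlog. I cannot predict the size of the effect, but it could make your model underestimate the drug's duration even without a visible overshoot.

What you need is an assay in which you set the cholesterol supply yourself, which points to solubilized enzyme in mixed micelles. The question is whether preparing the sample erases the inhibition being measured. Reversibility alone cannot tell you, and the answer comes only from experiment, where the evidence is still thin: K-604 inhibition carries through CHAPS lysis and dilution into micelles. Verify this first by showing that lysates from treated wells without washout remain strongly inhibited.

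Keep your treatment, washes, triplicates, three passages and viability checks, but harvest before washout and at 15, 30, 60, 90 and 120 minutes. Lyse each well in 75 µL of Tris-EDTA buffer containing 1 M KCl and 2.5% CHAPS. Mix 10 µL with 100 µL of 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. Incubate with about 10 nmol albumin-bound radiolabelled oleoyl-CoA for ten minutes at 37°C, then extract and count esters after TLC. Blank-corrected activity per protein, divided by time-matched vehicle, estimates the active fraction.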